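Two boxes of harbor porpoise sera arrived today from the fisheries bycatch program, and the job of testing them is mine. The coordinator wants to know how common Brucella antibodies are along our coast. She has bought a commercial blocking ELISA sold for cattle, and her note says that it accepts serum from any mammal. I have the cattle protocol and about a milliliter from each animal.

The signal in this assay falls whenever serum gets in the way of the kit's labeled antibody. Specific antibodies do that, but other components of concentrated serum may too. So although I will get readings from porpoises, the cattle dilution could inflate my count, as happens with dolphins. Their provisional 1:20 applies to one kit, and I cannot simply borrow it.

Bycaught animals have unknown histories, so I must ask other facilities for dozens of negatives from porpoises in human care, previously seronegative and without wild contact or compatible disease. I also need sera from culture-confirmed cases.

Each reference serum goes into duplicate wells at 1:5, 1:10, 1:20 and 1:40. I will plot 100 × (1 − sample optical density / negative control optical density) against the kit's cut-off. After excluding dilutions that flag any negative, I will keep the one catching the most cases, since overdilution loses real antibodies.

Such porpoises will be scarce. My report must show confidence intervals and remain tentative until independent sera support the choice.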